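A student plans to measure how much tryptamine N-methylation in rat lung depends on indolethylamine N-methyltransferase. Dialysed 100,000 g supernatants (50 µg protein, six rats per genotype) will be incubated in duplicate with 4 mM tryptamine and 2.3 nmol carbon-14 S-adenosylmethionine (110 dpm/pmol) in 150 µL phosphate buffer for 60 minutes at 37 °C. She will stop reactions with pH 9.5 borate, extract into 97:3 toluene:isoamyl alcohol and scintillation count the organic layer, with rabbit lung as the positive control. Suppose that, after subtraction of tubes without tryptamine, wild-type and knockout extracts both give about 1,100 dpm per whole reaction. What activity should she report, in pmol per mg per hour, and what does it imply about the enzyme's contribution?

Let's do the arithmetic first. Dividing 1,100 dpm by 110 dpm/pmol gives 10 pmol of label, and with 0.05 mg for one hour we get 200 pmol/mg/h. That uses only about 0.4% of the S-adenosylmethionine, so depletion is no concern.

Now what else does each ingredient do? The borate and toluene recover methylated tryptamines, but also other uncharged, reasonably lipophilic compounds, and the counter cannot tell them apart. The labelled donor also feeds other reactions in a crude supernatant, including protein carboxyl methylation, which can release labelled methanol and potentially formaldehyde. Dialysis leaves those proteins and enzymes in place.

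We might expect the blank to cover this, but tryptamine is itself reactive. It traps formaldehyde to form tetrahydro-beta-carboline, which is extractable, and that product is absent from tubes without tryptamine. We also have 600 nmol of tryptamine per tube, so a methyl-accepting impurity at roughly 0.002% could in principle supply all 10 pmol. Very little side chemistry is therefore needed to explain the entire signal, and it would be the same in both genotypes. Rabbit lung, which is rich in the enzyme, shows that the assay can detect real activity but does not identify the rat product.

She should report 200 pmol/mg/h only as apparent tryptamine-dependent incorporation of extractable label. The knockout shows no detectable contribution of the enzyme to that signal. It does not show that rat lung N-methylates tryptamine at this rate, or that another N-methyltransferase takes over. Much of the signal could well be other products, hiding a small, fully enzyme-dependent activity. Before assigning a contribution, we need radio-HPLC or thin-layer chromatography against N-methyltryptamine, N,N-dimethyltryptamine and tetrahydro-beta-carboline standards, with boiled-extract controls and ideally mass spectrometric confirmation. We then compare genotypes using only the authentic N-methylated products.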